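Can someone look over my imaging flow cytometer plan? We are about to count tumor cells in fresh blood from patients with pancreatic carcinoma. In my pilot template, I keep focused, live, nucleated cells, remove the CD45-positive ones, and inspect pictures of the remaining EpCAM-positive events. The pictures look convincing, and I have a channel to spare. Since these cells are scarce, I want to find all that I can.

Your pictures only show what survived the gate. Some tumor cells bear CD45, which they can obtain from leukocyte vesicles, so you may be removing a sizable share unseen.

Use the spare channel for a lineage mix of CD3, CD14, CD16, CD19, CD20 and CD56, dropping CD56 for neuroendocrine tumors. Include small cells, and set EpCAM positivity from stained healthy blood and fluorescence-minus-one controls. Keep EpCAM-positive, lineage-negative cells whatever their CD45 signal, recording the two subsets separately.

Make a third gallery for EpCAM-positive, lineage-positive events, since pancreatic tumor cells can carry CD16, and other carcinomas can carry CD3 or CD14. Check that the signals belong to one cell. Genomic support for these extra populations is limited, so ideally sort a parallel aliquot for copy-number comparison with the patient's leukocytes.

Sum both lineage-negative subsets and the verified cells from the third gallery, then divide by the blood volume analyzed. Report each subset with its background from equal volumes of healthy blood. This still misses EpCAM-negative cells and clusters, and existing prognostic thresholds do not fit the sum.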